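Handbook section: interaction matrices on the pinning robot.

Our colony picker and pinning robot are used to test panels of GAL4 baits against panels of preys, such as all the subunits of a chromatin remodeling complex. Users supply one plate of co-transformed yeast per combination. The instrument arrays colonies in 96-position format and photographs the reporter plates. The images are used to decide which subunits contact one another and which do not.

1. Give each combination 96 separately picked colonies, because real partners may activate reporters in only 5–20%. Repinning one colony four times still samples one transformant.
2. Keep one colony per position, since pooling conceals the responding fraction.
3. Pin onto reporter and plasmid-selection plates, alongside equally large empty-vector arrays, to measure viability and background.
4. Score responders over viable colonies. Accept an excess over background that survives retransformation, because requiring uniform growth rejects real contacts.
5. Array a known pair from your complex too, as evidence on how often low fractions occur is thin.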